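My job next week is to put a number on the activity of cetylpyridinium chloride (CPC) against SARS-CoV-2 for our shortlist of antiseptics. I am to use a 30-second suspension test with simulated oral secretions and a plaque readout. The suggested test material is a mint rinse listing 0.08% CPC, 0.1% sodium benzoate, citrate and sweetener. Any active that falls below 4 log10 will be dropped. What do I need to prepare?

The shortlist is about actives, so I need CPC powder as well as the bottle. Benzoate reduces CPC's activity in exactly this assay. A rinse like ours can come out around 3 log10, while CPC alone at just 0.07% gets beyond 5. That is at least a hundredfold difference in survivors, and our cutoff sits inside it. Using only the rinse, I could throw out a good antiseptic.

First, I'll make plain CPC at 80 mg per 100 mL, matching the label. This sample decides the shortlist entry.

Second, I'll make the same solution with 100 mg of sodium benzoate per 100 mL. Citrate and sweetener will each get a separate CPC solution at their product levels. If I put them all in together, I couldn't tell which one mattered.

Third, I'll match every solution to the rinse's pH and use one batch of secretions and one virus stock. The rinse and an untreated control will run alongside, all in triplicate and all neutralized at 30 seconds, with our usual checks on neutralization and cell toxicity.

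Fourth, I'll calculate each reduction as log10(control titer/treated titer). The plain CPC reduction minus a mixture's reduction tells me what that ingredient costs.

Fifth, I'll look for pairs with no plaques on either side. Those could hide a small loss, so I'll repeat them more dilute before clearing the ingredient.

If benzoate lowers the kill, I can name it as an antagonist, though that won't show that it explains everything the rinse lacks. The rinse's figure will go in a separate row under its product name. I'll order the powder today and judge CPC on the plain solution.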